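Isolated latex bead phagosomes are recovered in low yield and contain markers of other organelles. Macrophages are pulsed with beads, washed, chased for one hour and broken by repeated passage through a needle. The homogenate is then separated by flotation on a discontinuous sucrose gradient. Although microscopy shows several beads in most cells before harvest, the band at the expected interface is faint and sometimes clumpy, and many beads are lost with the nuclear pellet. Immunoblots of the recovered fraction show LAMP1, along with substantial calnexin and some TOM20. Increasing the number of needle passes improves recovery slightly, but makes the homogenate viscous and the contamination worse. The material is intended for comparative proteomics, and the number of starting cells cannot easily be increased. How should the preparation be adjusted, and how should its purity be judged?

You are probably rupturing nuclei, releasing DNA that traps phagosomes with other organelles and drags them into the pellet. Unbroken cells likely account for further losses, which trypan blue and microscopy of the pellet will reveal.

Homogenise on ice in 250 mM sucrose, 3 mM imidazole, pH 7.4, with EDTA-free protease inhibitors. Check every few passes and stop at about 80% cell breakage, or sooner if nuclei rupture. Add Benzonase at about 50 U/mL with 2 mM magnesium chloride before clearing at 200 to 300 g for five minutes. Gently rehomogenise the pellet and pool the supernatants to recover more from the same cells. If nuclei still break, try a ball-bearing homogeniser.

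Before flotation, incubate with 10 mM neutralised Mg-ATP for 15 minutes at 4 °C to loosen actomyosin-bound contaminants. Collect the 10%/25% sucrose interface narrowly, adding a second flotation only if necessary, since it costs yield.

Judge purity by blotting equal protein from homogenate and phagosomes. Look for LAMP1 and Rab7 enrichment, with strong depletion of TOM20, GM130 and histone H3. LAMP1 alone cannot exclude lysosomes, and some calnexin can be genuinely phagosomal. Count beads to track recovery and match conditions. For the proteomics, mixing bead-free SILAC-labelled cells into one pilot before homogenisation will identify proteins acquired during isolation.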